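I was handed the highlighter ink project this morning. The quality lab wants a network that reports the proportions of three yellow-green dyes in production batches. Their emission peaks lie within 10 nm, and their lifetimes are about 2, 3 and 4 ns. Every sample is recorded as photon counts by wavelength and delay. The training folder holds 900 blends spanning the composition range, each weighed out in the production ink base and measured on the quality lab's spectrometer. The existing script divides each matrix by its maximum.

These counts arise as each dye emits with its own spectrum and decay, and the detector collects their combined light. A real blend also carries small effects of the ink base and the optics, so it never quite equals a sum of pure recordings.

When would that hurt me? If I trained on such sums, with spectra this alike, the network could learn fine spectral differences that real blends fail to reproduce. I would then drop dim channels and scale each remaining decay to its own peak.

But my training examples are physical blends, in the same base and on the same instrument as the unknowns. Those small effects are already in the training data, so there is no jump from synthetic to real. Equalizing the channels would discard spectral information that I can use.

I'll keep the script's single scale factor. After subtracting background and cropping from the peak, I'll compute X = M/max(M), flatten it and train. To measure accuracy, I'll hold out separately prepared blends, keeping all repeat readings of a blend together.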